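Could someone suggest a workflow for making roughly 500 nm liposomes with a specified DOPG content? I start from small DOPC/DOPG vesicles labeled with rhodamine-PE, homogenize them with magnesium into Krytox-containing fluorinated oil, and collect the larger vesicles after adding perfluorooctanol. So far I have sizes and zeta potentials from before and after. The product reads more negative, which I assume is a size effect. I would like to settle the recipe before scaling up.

Readings like yours arise when fusion and release carry some lipids through better than others. Expect DOPC and rhodamine-PE to be recovered about a third as efficiently as DOPG. Mixing at the desired ratio can thus more than double the DOPG fraction, making the surface more negative. Loss to the oil is the suspected route. Charge alone won't predict it, because the dye is anionic too.

Begin by fixing the fusion conditions. Use an aqueous phase of 5.4 mM lipid with 20 mM Mg²⁺. Add two volumes of FC-40 with 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant, mix at about 29,000 rpm for three minutes, and release as before.

Next, look for particles smaller than 200 nm. These are probably unfused, in which case they will lack a soluble fluorescent marker added just before emulsification. Having only 10 mM each of Krytox and Mg²⁺ can cause this, as can excess lipid. Drop to about 3 mM lipid if you mix at 13,000 rpm.

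Then do the essential calibration. Analyze a trial batch alongside its input by LC-MS with internal standards, and calculate from the standardized signals:

rᵢ = (finalᵢ/initialᵢ)/(final DOPG/initial DOPG)

For desired fractions tᵢ, the fractions to weigh out are:

xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ)

Until you have data, assume one third for DOPC and dye. Reaching 15% DOPG and 1% dye would then take 5.5% DOPG, 93.4% DOPC and 1.1% dye. This is an untested extrapolation from one mixture, so make 4%, 6% and 9% versions. Count vesicles too, because halving the starting DOPG can roughly halve the yield.

Finally, reanalyze the products' lipids. Cross-check zeta potential against known extruded compositions in identical buffer, though Krytox or Mg²⁺ carryover may bias it. Avoid rhodamine calibration against your input vesicles, which underestimates DOPG about threefold. Recalibrate whenever lipids, surfactants or droplet size change, and extrude if composition outranks size.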